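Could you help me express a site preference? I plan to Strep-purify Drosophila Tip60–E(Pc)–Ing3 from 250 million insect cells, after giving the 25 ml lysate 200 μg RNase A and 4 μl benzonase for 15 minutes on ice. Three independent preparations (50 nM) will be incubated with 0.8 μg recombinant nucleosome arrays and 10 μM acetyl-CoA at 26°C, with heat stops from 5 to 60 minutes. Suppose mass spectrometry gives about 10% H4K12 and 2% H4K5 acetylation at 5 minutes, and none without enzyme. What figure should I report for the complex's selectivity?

I start with 10% divided by 2%, which is five, and ask whether anything in the preparation could bend that ratio.

My first thought is leftover host RNA, which could bind the complex or the histone tails. Digestion on ice is brief, and benzonase is slowed by cold and needs magnesium. However, RNase A at 8 µg/ml needs no metal and still works in the cold, and the affinity washes should remove most fragments. Any general inhibition would lower both signals and largely cancel. To change the answer, residual RNA would have to affect K12 and K5 differently, in a reaction already rich in array DNA. I see nothing here to suggest that.

Then I wonder what else the nucleases might do, since carried-over benzonase could cut the arrays. But only 4 µl enters 25 ml of lysate, the enzyme has no Strep tag, and washing should reduce it by orders of magnitude. The remaining trace would have to dismantle much of the substrate within five minutes, which seems unlikely.

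Finally, I consider timing, because heating does not stop a reaction instantly and preferred sites fill first. A few extra seconds are small against five minutes and apply to both lysines. Allowing for site depletion with simple first-order kinetics gives ln(0.90)/ln(0.98), or about 5.2, which is effectively the same figure. The blank without enzyme also excludes meaningful chemical acetylation from incubation or heating.

I would report an approximately fivefold preference for H4K12 over H4K5, stating that it is 10% versus 2% acetylation at five minutes on recombinant arrays, with 50 nM complex and 10 µM acetyl-CoA at 26°C. I would calculate the ratio for each preparation and give the mean and spread. I would show later times separately, since saturation will tend to compress this apparent preference.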